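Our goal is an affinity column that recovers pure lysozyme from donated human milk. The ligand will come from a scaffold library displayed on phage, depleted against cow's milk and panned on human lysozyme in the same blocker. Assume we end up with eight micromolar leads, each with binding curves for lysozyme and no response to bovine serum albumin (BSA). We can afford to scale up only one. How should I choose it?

Above all, test all eight against α-lactalbumin, the lysozyme relative that will flood your column. Use native, calcium-loaded human protein to represent the feed, and bovine protein to represent the blocker. Despite milk depletion, lysozyme binders on one oligomer-prone scaffold can bind immobilised, calcium-depleted α-lactalbumin about equally well, which BSA doesn't reveal. Whether yours bind the native human form needs measuring.

Record surface plasmon resonance curves at 0.078–10 µM on lysozyme, both α-lactalbumins and BSA. Check for inherited binding with unselected scaffold at up to 10 µM. Rank the leads by their preference for lysozyme.

Then coat wells with lysozyme, block without milk, and add subsaturating binder premixed with buffer, lysozyme, BSA or native human α-lactalbumin titrated to about 100 µM. You want only lysozyme to compete. Competition by α-lactalbumin but not BSA confirms cross-reactivity, which could contaminate your eluate. If lysozyme doesn't compete, suspect recognition of plastic or adsorbed protein.

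Scale up the best discriminator that meets your purity needs. If there isn't one, try a different blocker with α-lactalbumin counter-selection, and repeat these measurements before making resin.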